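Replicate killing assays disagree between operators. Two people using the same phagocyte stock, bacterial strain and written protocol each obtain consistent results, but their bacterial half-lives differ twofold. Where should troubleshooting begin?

Begin by having each person analyse the other's existing raw data, blind. It costs no bench time, and a steady twofold gap can easily come from different definitions of time zero, different calls on when a bacterium is dead, or different handling of lost tracks or curve fits. If the gap disappears on the same data, agree on scoring rules and share one analysis template.

If it persists, run a crossover on one day. Each person prepares phagocytes and bacteria, then both assay all four combinations with shared buffer and equipment. A difference that follows the phagocytes suggests culture density, time since feeding or harshness of harvesting. If you use Dictyostelium, dense cultures can kill several times more slowly while looking healthy, at least in some strains, so compare cell counts at harvest and try matching them. A difference that follows the bacteria suggests growth phase, washing or clumping, so fix the culture time and harvest density, and check the inoculum by plating. If it follows the person running the assay, look at sample temperature, the actual ratio of bacteria to cells, and how uptake is synchronised. Add illumination for imaging assays, or removal of extracellular bacteria and lysis for colony counts. If the gap vanishes, suspect their usual buffers or equipment.

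Have them watch each other throughout, because the cause is often a step too obvious to have been written down. Until it is found, keep each comparison within one operator and report results relative to a control run that day.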